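A sample whose reactive ingredients remain together can go on changing between collection and measurement.

In joint RNA and DNA-accessibility sequencing, an enzyme tags exposed DNA and is then chemically stopped. Raising magnesium in a later step increases background, probably in part because surviving enzyme regains activity and attacks freshly released DNA.

In a carboxylase assay, the product to be measured sits in hot cell extract. There it can hydrolyse, shedding an acid that the usual detector cannot see, so the enzyme's activity is underestimated or missed altogether.

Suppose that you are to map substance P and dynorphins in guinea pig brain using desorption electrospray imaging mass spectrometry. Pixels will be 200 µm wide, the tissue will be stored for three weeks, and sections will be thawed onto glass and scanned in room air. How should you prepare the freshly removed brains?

Look for periods when the target shares its surroundings with something able to alter it, since each converts more of it into products. Then match the parts:

- The surviving tagging enzyme corresponds to brain peptidases.
- Added magnesium corresponds to thawing, which probably restores activity.
- The hydrolysing product corresponds to intact neuropeptides.
- Underestimated activity corresponds to falsely faint regions.

In rat MALDI imaging, snap-freezing just one minute after decapitation does not preserve labile peptides. Heating before freezing improves many intact signals about two- to sixfold, with damage that is tolerable at 150 µm. A benefit is likely with your animal and instrument, but needs testing.

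Start conductive heating at 95 °C within a minute, using the cycle appropriate to this thicker brain so that its core is heated, and then freeze. In a pilot, inspect the anatomy and compare substance P(1–9) with intact substance P, region by region, against snap-frozen tissue. Adopt heating if the fragment falls, the parent rises and your structures remain recognisable.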